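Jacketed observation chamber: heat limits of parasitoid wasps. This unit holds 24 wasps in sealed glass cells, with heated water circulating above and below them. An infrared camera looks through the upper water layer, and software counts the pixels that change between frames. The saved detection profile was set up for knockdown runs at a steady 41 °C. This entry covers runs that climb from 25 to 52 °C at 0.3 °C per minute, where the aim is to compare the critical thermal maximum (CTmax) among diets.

Do not carry over either the saved profile or your experience of its bias. At steady heat it may miss small twitches and call knockdown much too soon. On a ramp, the same profile can put CTmax too high. The camera looks through warming water, just as it does with submerged vials, and one bubble passing over a comatose wasp can count as its last movement.

1. Run dead wasps and empty cells through the complete programme, repeating this for each species and assay. This shows whether noise climbs with temperature. Take the largest motionless signal per 15 seconds as the cutoff.
2. Add up live-wasp counts in 15-second intervals, deduct the cutoff, and zero anything negative. This removes ordinary background, although rare artifacts can survive.
3. Plot each trace against measured cell temperature, and view the footage for endpoints well after activity has peaked and collapsed. These matter most, because CTmax error equals heating rate times timing error. A speck detected 10 minutes late adds 3 °C. Also view cells that finish together, since they may share a flicker or simply the final frame.
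4. Score some wasps manually from every diet in each assay type. Compute software minus observer, and test method and method-by-diet effects. This establishes the direction of bias and whether it distorts the diet comparison.
5. Track each wasp's last crossing of the cell midline, because it may separate diets when final twitches do not. Use the body centre for both manual and automated scores so that they describe the same event. List how many wasps never cross.
6. Compare total path length, since it can also pick up differences that the endpoint misses.

Label unchecked results as relative and more likely high than low. The artifact explanation is inferred and support for the direction is slim, so apply no fixed correction. Dry chambers and better filters may behave differently, and step 4 will tell you.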